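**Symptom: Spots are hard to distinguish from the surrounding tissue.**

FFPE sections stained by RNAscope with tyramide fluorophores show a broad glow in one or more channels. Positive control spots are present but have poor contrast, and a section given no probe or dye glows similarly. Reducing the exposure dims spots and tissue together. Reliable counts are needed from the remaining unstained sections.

**Cause:** The tissue is autofluorescent.

**Remedy:** Repeat the assay on new sections, inserting a photobleach between AMP3 and the first HRP reagent. Rinse in PBS, then place the slides flat in a clear dish of fresh bleach (4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS). Illuminate on a white lightbox for 30 minutes. Remove all residue with sterile deionized water and then wash buffer before starting detection. Fully assembled probe and amplifier complexes tolerate this well enough to yield countable spots.

**What to avoid:** Do not add the bleach to pretreatment. Exposure before hybridization impairs staining, probably because alkali attacks the target RNA, so a clean-looking slide may hide missed transcripts. Bleaching slides that are already developed risks erasing their dyes.

**Verification:** The support for this fix is sparse and qualitative. Compare treated and untreated adjacent sections at the same settings, looking for dimmer tissue, similar PPIB or POLR2A counts and essentially no dapB spots. If positive counts suffer, bleach for less time at the same point.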